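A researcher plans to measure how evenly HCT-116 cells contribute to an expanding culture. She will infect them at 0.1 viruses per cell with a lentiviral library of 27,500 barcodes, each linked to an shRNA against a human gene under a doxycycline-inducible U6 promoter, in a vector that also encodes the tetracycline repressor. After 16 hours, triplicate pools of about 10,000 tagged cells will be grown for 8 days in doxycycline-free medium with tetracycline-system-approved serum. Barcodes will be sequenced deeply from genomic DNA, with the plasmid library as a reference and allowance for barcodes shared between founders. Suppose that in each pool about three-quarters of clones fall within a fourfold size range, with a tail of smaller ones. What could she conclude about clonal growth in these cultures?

Let's start with what a read count measures: copies of a barcode in the harvested DNA. At 0.1 viruses per cell, about 95% of tagged cells carry one integration, so counts track descendants well once we allow for shared barcodes. Leftover unintegrated DNA should contribute little after eight days of expansion.

What else could change the counts? Each barcode comes with an shRNA, and repression may leak. With the repressor present, no doxycycline and approved serum, we expect little knockdown, though a few potent hairpins against essential genes might slow their clones. That could feed the small tail, but it would hardly make unequal clones look alike. We can check whether the same hairpins are small whenever they recur across pools.

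Now suppose growth were really dominated by a few founders. We would see a handful of barcodes taking most of the reads and the rest spread far below, which is not the result described. We also have some spread for free, since cell-cycle position and integration before or after DNA replication can each contribute up to about twofold.

She can therefore conclude that most detected clones expand fairly evenly. A fourfold range is two doublings out of roughly eight to ten, with a minority lagging and no sign of takeover by a few. We cannot assign the tail specifically to intrinsically slow cells, and founders that died early will be missing from the distribution.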